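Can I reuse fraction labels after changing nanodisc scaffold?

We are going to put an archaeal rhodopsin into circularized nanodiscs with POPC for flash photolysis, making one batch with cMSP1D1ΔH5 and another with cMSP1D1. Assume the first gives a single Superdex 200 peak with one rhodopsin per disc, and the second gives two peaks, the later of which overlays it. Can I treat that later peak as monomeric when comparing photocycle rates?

An overlay is not enough, because it only shows that the particles have similar hydrodynamic sizes. Human VDAC1 in DMPC:DMPG gives the very pattern you describe, and your reasoning gets it wrong. Its cMSP1D1ΔH5 discs mostly hold one copy, while the cMSP1D1 peak at roughly the same volume holds two. The one-copy cMSP1D1 discs come out earlier.

That order is not established for a rhodopsin in POPC, so yours could go either way. Begin by keeping both cMSP1D1 peaks apart and giving each its own measurement.

The inexpensive first pass is a quantitative gel. Get rid of empty discs, load each peak next to known quantities of rhodopsin and scaffold, and work out the rhodopsin:scaffold molar ratio. Multiply by two, for the two belts on each disc, to obtain mean occupancy. If the later peak gives about double the earlier value, that points to the VDAC1 order.

For a firm assignment, count the molecules per disc by single-particle cryo-EM. Then record your monomer photocycle on the pool that counts as one, wherever it elutes.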